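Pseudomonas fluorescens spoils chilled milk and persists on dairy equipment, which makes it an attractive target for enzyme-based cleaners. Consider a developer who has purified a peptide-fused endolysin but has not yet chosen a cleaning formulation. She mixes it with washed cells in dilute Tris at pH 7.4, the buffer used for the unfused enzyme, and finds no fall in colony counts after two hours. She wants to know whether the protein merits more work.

A single buffer cannot settle this question. Replacing Tris with HEPES, or raising its pH slightly, can turn apparent inactivity into several logs of killing, and a fusion need not share its parent's preference. How often this happens is unknown, so each protein must be checked.

The developer should test every combination of two buffers, 20 mM Tris and 20 mM HEPES, with two pH values, 7.4 and 8.0. She should use a temperature the strain tolerates, such as 28°C, and set the pH there. Each suspension needs about a million CFU/mL and its own control receiving an equal volume of enzyme storage buffer. Samples are neutralized and plated at 0, 1, 3, 6 and 12 hours. Wherever controls survive, killing is log10(control CFU/treated CFU).

A protein that is negative everywhere can be dropped. One that meets a preset threshold in three independent cultures is conditionally active. It must then face dairy strains, milk residue, salts, cold and realistic contact times, any of which may abolish the effect.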